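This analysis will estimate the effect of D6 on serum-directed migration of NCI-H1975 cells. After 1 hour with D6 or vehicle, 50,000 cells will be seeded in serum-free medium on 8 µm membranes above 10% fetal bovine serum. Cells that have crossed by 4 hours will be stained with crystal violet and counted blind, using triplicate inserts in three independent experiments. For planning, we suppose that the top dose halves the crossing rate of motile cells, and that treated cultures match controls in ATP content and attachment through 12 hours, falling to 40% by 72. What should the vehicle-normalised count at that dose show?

Cells attach to the upper face of the membrane and squeeze through its pores towards the serum. The number stained underneath therefore depends on how many viable cells attach and how quickly they cross. Four hours allows little division, and with only a modest fraction of cells crossing, the count is roughly proportional to the crossing rate.

Killing by D6 would also lower the count, but it would have to remove or disable about half the cells during the assay to mimic the expected effect. Exposure ends about 5 hours after dosing, including pretreatment, whereas ATP content and attachment match controls through 12 hours. The fall to 40% at 72 hours develops too late to contribute.

We will average the triplicate inserts, divide by the matched vehicle mean within each experiment, and report the mean and spread of the three independent ratios. The top dose should give a **normalised count of about 0.5**, which will be read as roughly 50% inhibition of serum-directed migration.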